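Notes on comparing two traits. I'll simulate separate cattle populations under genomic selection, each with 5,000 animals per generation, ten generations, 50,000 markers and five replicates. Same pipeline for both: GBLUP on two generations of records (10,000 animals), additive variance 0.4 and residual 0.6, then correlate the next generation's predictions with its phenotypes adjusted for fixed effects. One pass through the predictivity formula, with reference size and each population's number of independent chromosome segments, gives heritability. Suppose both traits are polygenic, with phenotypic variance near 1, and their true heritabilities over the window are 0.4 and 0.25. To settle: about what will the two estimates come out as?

My first concern is that the pipeline assumes a heritability of 0.4 for both traits, which might pull the second estimate upwards. The assumption enters GBLUP through the ratio of residual to additive variance, which will be 1.5 when it should be 3. The second trait's predictions will therefore be too spread out. But I am using a correlation, which ignores scale, so only the changed weighting of information matters. A twofold error in that ratio barely reorders animals, and I would expect it to cost roughly a percent or two of accuracy. It also cannot manufacture agreement with phenotypes that the model has never seen.

To size this up, I can use the relation c² = h⁴/(h² + Me/N), where c is predictivity. Taking an illustrative 5,000 segments with 10,000 reference animals, c is about 0.42 for a heritability of 0.4 and about 0.29 for 0.25. Losing 2% of the latter lowers the estimate by less than 0.01. To return 0.4 instead, the wrong variance would have to raise predictivity by nearly half. The assumed value appears nowhere in the final formula, so one pass is enough.

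I also wonder about the formula's accuracy under selection. Reduced genetic variance is already included in the true heritabilities over the window, but selection among parents and recombination can leave forward accuracy somewhat below its theoretical value. The segment count matters too, with a 20% error moving the estimates by roughly 0.02. These effects could shift both figures by a few hundredths, probably downwards, but should not close a gap of 0.15.

I expect estimates of about 0.4 and 0.25, possibly slightly low, with sampling error of roughly 0.02 per replicate and 0.01 for the five-replicate mean. Using the same starting variances will not make the traits look equally heritable.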